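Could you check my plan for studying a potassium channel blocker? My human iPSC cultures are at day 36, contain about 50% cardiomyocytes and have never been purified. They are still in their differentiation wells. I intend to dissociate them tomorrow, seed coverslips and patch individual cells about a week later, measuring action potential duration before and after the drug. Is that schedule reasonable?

The usual approach is to mature cells in place and replate near recording, and its flaw appears when the experiment needs a conducting sheet. Unpurified cultures dissociated after about day 20 often reconnect badly, so mapping work calls for replating on days 12-18. You are recording from individual cells, which need no connections to their neighbours. Keep your schedule.

Dissociate gently tomorrow and seed sparsely on Matrigel-coated coverslips in RPMI/B27 with 10 µM Y-27632. Remove the inhibitor the following day and allow your planned week of recovery.

Choose isolated cardiomyocytes with stable seals and diastolic potentials. Hold temperature and pacing rate constant, since both affect action potential duration. Record a steady baseline, apply the blocker until the response settles, and attempt a washout.

Measure duration at 90% repolarization and subtract each cell's baseline from its value in drug. Compare those changes with vehicle recordings of equal length to account for drift, and repeat across independent differentiations. There is no need to start younger cultures for this experiment.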